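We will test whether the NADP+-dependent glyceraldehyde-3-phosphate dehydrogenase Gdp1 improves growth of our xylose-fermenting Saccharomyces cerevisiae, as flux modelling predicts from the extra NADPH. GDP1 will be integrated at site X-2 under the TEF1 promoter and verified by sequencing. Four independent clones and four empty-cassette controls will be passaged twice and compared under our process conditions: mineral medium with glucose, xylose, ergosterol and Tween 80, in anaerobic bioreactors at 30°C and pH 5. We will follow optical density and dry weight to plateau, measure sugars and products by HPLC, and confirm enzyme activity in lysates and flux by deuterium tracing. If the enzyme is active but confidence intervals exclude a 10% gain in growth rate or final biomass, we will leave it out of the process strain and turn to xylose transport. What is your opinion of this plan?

The predicted gain depends on electrons from glyceraldehyde-3-phosphate reaching NADPH and then supporting growth, so we can look for places where that chain breaks. First, the enzyme has to be present. TEF1 should drive expression on both sugars, sequencing confirms the construct, and independent clones guard against a transformation accident. The native dehydrogenases use NAD+, so NADP+-dependent activity above the empty-cassette controls is good evidence of functional Gdp1.

Inside the cell, those native enzymes compete for the same substrate, and an already reduced NADP pool could limit net flow through Gdp1. A lysate assay would miss that, but the deuterium tracing addresses whether it contributes in living cells. Exchange with water and isotope effects can blur the exact flux, although our decision rests on growth and does not need a precise figure. The cell might also compensate by making less NADPH through the oxidative pentose phosphate pathway. That would be a true lack of benefit in this strain, and deleting ZWF1 to force the issue would answer a different question.

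The electrons could instead end up in products. If the strain uses xylose reductase, extra NADPH could alter xylitol accumulation, while reduced NADH formation could lower glycerol and shift ethanol yield. HPLC lets us see such changes. Growth on glucose could hide an effect on xylose in an early measurement, but we follow the sugars and biomass through to plateau. Dry weight protects us against cell size distorting optical density, and ergosterol and Tween 80 supply the lipids whose absence would otherwise cap anaerobic growth in both groups.

I would go ahead as planned, and I am fairly confident that the risk of wrongly discarding Gdp1 is low. We are testing the intended strain under the actual process conditions, and the conclusion is limited to that setting. If the enzyme is active and the intervals exclude a 10% gain in growth rate and final biomass, leaving it out and turning to xylose transport is a reasonable decision.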